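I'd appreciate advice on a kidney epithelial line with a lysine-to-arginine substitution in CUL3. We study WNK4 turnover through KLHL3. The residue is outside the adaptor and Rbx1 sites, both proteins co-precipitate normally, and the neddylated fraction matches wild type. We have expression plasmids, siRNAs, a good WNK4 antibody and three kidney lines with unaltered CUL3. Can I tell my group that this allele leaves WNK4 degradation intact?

Not yet, because you have only shown that the complex forms. The scaffold can also affect how well an adaptor holds its target, even through a change this modest. That has been seen too rarely to predict your result, but your reagents can test it.

Start by expressing vector, wild type or variant with equal KLHL3, at matched, nonsaturating doses where wild type clearly reduces WNK4. Divide the variant's reduction in normalized WNK4, relative to vector, by the wild-type reduction. A value near one indicates normal function, and a value near zero indicates none.

Two further experiments matter most. First, give those cultures a short proteasome inhibitor treatment to even out WNK4, precipitate KLHL3, and compare WNK4 per recovered KLHL3. Second, knock down CUL3 and KLHL3 individually in all four lines, confirming depletion. Weaker binding, together with a WNK4 increase only in the wild-type lines, suggests an assembled ligase that misses its substrate.

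If degradation fails despite normal binding, investigate ubiquitin transfer. Confirm any defect through half-life, ubiquitination and mRNA measurements, with a degron-mutant control and wild-type rescue.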